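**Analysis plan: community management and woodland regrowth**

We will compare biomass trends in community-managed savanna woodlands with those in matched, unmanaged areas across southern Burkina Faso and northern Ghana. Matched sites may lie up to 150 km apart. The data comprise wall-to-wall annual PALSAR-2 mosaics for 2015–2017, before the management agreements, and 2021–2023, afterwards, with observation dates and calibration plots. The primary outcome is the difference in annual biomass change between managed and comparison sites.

Matched sites may occupy different satellite paths, so path offsets could imitate a management effect. A moisture covariate may leave these offsets, probably partly because the mosaics are supplied already adjusted.

We will therefore map regional change for all nine before–after year pairs. In moving windows spanning at least four paths, we will mask path combinations whose change statistics usually fall outside the 10th–90th percentiles. Each year's per-pixel count of unmasked pairs will be its compositing weight, and site biomass will come from those composites. Because the benefit is unquantified, we will inspect path boundaries and vary the cutoffs.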